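When the strongest treatment fails, have the weaker ones been ruled out?

Blood vessels grown on chips become usefully tumour-like when a third of their feed is medium taken from tumour cultures. Double that share and they distort until they cannot reliably carry fluid, probably because they are overstimulated.

In zebrafish embryos, a single burst of the protein Etv2 lights up a blood vessel marker in muscle. Four bursts leave virtually no marked cells there. The cells may need the protein to go away, or may die from prolonged exposure.

In both cases, someone who tried only the top dose would abandon a working method.

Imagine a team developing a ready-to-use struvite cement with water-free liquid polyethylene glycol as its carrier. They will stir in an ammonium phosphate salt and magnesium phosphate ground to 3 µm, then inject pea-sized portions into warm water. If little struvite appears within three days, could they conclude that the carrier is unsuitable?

Such thorough grinding is a top dose too, though no biological mechanism is shared, and the carrier might take the blame for it. In related pastes based on glycerol, fine powder reacts no more completely than coarse, and produces dittmarite, a less hydrated mineral, almost to the exclusion of struvite. Water probably has trouble getting in, even when specimens are small.

For the new carrier this remains a suspicion. The team should make otherwise identical paste with 13 µm powder and measure both minerals by X-ray diffraction at three and seven days. If struvite recovers, they should keep the coarse grade, and try replacing a quarter with fines to ease injection.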